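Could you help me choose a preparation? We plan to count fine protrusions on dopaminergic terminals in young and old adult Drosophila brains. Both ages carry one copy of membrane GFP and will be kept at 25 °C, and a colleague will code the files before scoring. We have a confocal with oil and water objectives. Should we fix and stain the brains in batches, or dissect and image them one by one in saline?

Most reviewers would ask first about scorer bias, but your coded files take care of that.

I would look instead at the batch route, which puts a chemical treatment between the living cell and a count of its thinnest parts. A treatment that holds large structures in place need not hold slender membrane extensions, and what survives can look so convincing that nobody notices anything missing.

Your protrusions are the parts at risk, while the branches and boutons would supply the reassuring picture. If protrusions are lost, both counts will be low, and a real effect of age could shrink or disappear. Unequal losses could even create one.

For your neurons this is only a suspicion. It comes from the adult fly's s-LNv clock neurons, whose boutons bear numerous filopodia in life and lose them on fixation, probably through poor stabilisation. Antibody amplification does not bring them back.

I would take the saline route. Use native fluorescence, secure each brain on poly-lysine-coated glass, and image with the water objective at low power, aiming to finish within about 15 minutes of dissection. Alternate the ages, and keep your reporter dose and temperature matched, since either may affect remodelling.

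If you would like to move to batches later, image some terminals live, put them through your full fixation, staining and mounting protocol, and image the same terminals again. Divide the fixed count by the live count separately for young and old flies, and switch only if retention is close to one in both.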